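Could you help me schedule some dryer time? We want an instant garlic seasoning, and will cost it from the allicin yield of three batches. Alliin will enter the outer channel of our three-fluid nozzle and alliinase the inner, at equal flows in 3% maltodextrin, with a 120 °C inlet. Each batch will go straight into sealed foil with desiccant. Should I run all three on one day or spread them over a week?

Most people would worry about early batches getting damp while they wait, but your foil and desiccant cover that. The wet period I would examine is the second in which both ingredients occupy one droplet. A droplet dries from the outside, and small solutes move readily, so they probably reach any catalyst in the core while it still has water to work in.

Your alliinase is in just that position, and alliin spent during drying is unavailable in the kitchen. Expect over 20% less allicin than with the feeds exchanged. All three batches could agree closely and still make the seasoning look too expensive.

Put alliin inside and alliinase outside, since early reaction costs more than exposing this enzyme does. Keep the outlet at or below 50 °C. Use your first session for a pilot, and dry each ingredient separately too. An hour after dissolving, the pilot should give as much allicin as a blend of those powders at matching loadings. Once it does, run your three batches on separate days with fresh feeds.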